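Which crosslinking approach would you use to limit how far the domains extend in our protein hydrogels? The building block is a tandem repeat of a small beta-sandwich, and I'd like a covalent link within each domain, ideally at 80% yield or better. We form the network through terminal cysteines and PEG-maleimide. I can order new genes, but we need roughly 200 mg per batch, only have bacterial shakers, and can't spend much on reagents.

I'd switch to a beta-sandwich that forms its own isopeptide bond, such as a pilin CnaB domain. These typically crosslink almost completely in E. coli, need no reagents, and leave your cysteines free.

1. Order three or four repeats. CnaB domains barely extend, so choose CnaA domains or intersperse your original domain for partial extension.
2. Test 1 L in autoinduction medium at 20 °C, and budget 5 to 10 L per batch.
3. Confirm conversion by intact mass, looking for 17 Da lost per lysine-asparagine bond.
4. Reduce with TCEP, desalt because it consumes maleimide, and gel at pH 6.5 to 7.

If you must keep your domain, engineer a buried disulfide and express in SHuffle. Buried pairs can resist peroxide alone, so if yours stays reduced, try 0.3% hydrogen peroxide with 1 mM CuCl₂ overnight without EDTA, at 4 °C or room temperature. Test one domain first for yield and oxidative damage. The bond must also survive reduction of the terminal cysteines (20 mM TCEP, 30 to 60 minutes on ice).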